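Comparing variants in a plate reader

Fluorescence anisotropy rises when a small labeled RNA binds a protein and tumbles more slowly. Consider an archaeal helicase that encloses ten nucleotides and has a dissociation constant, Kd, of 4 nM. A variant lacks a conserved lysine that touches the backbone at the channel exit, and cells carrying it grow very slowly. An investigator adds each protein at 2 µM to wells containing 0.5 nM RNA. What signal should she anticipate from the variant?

She should anticipate nearly the wild-type signal. Poor growth makes a low reading seem natural, but the reading depends on the contacts still present and on protein concentration relative to Kd. One missing contact at the exit leaves most of the channel available to hold RNA.

When protein is in large excess at concentration P, the fraction of RNA bound is P/(P + Kd). At 2 µM, this is 99.8% for wild type and 98% for a variant that binds ten times more weakly. The wells would be practically indistinguishable, just as bands can be in a pulldown with micromolar reagents.

To reveal any difference, she should dilute each protein serially to below its Kd and fit the curves, allowing for depletion where protein and RNA concentrations are comparable. Findings for single-contact mutants differ among laboratories, and this titration tests the expectation directly. A low signal becomes more likely if the substitution disrupts folding or a buried or base-specific contact. If the curves nearly coincide, she should investigate other functions, such as partner binding.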